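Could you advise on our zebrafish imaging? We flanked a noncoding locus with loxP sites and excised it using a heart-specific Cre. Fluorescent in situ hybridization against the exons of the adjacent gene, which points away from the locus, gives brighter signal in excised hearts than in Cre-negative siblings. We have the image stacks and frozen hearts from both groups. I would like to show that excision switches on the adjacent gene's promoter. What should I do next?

Make stranded RNA-seq libraries from those hearts, because your probes detect any RNA carrying their targets, wherever it started. Excision can remove a hidden antisense transcript's termination signal, letting it continue into even a divergent gene. Plot unique coverage on each strand through both flanking genes in both groups, magnifying weak intergenic signal. Look for RNA that normally ends between the loxP sites but now reaches your gene, and confirm continuity by strand-specific RT-PCR. If you find it, report brighter staining as an effect of this allele, with promoter activation unproven.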